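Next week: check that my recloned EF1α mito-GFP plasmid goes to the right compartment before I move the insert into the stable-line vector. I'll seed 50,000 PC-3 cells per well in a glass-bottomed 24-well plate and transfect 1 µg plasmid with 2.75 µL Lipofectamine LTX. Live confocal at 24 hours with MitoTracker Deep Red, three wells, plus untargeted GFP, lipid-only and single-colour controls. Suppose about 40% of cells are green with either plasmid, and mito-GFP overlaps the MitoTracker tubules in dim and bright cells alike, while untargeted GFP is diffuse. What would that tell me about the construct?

The overlap is only useful if my reference really marks mitochondria. MitoTracker Deep Red is a cationic dye that accumulates according to membrane potential and can stain other membranes when overloaded. PC-3 is a metastatic prostate cancer line with altered metabolism, but it still has polarised mitochondria and ordinary import machinery. A tubular network picked out by both the dye and an independently targeted protein would be hard to explain as stray staining.

Could the microscope manufacture that agreement? GFP and the far-red dye are well separated spectrally, and my single-colour wells test for bleed-through directly. Lipid-only cells show any green autofluorescence from mitochondrial flavins or the reagent. Cytosolic GFP would overlap mitochondria in a trivial sense, but the diffuse untargeted control shows me what that looks like, and it would be plainly different from matching tubules.

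I also wonder about the dose, since 1 µg is generous for a 24-well culture and EF1α is a strong promoter. Too much lipid complex could stress the cells and fragment their mitochondria, while too much protein could saturate import or aggregate. Those problems would give me rounded organelles, cytosolic haze or unmatched puncta, especially in bright cells. Tubular overlap at both ends of the brightness range argues against all three. Getting about 40% green with either plasmid is reasonable for transient lipofection and gives no hint that I'm seeing a select few survivors of a toxic insert.

That leaves how far the observation carries. Ordinary confocal imaging won't separate matrix from mitochondrial membranes, and one day says little about long-term expression. Neither is what I need before subcloning. The targeting information travels with the coding sequence, and the dim cells already show it working at the lower levels a stable line is likely to have.

I would read this result, with little doubt, as showing that the recloned construct makes fluorescent GFP that is correctly targeted to mitochondria, and I would move the insert into the stable-line vector.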